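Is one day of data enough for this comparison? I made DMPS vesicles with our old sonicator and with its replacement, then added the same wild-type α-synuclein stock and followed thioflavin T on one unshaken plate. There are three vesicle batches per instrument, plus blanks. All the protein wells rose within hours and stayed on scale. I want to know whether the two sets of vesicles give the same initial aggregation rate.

Fit the early linear slope of each blank-subtracted trace, choosing the window consistently. Average the wells for each batch, then report the difference between sonicators with a confidence interval, treating batches as your replicates.

One day is enough for that. Runs of 400–600 h are needed when you compare how bright variants eventually become, since slow mutants can look dormant for over a week and then overtake wild type. You are asking about starting rates for wild type alone, and you have already recorded those. Go ahead with your data.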